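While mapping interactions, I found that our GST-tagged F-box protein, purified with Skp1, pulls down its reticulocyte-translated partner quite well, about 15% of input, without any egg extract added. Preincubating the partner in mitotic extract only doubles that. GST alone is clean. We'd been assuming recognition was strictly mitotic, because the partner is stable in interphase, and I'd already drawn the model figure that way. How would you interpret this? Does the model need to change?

I wouldn't redraw it yet. My best bet is that the partner is already phosphorylated, because reticulocyte lysate contains active kinases and ATP. Alternatively, excess bait may be capturing a weak, phosphorylation-independent interaction. It could also be compressing a large affinity difference into twofold, since 30% recovery may be near the assay's ceiling.

Treat the translated partner with lambda phosphatase (about 400 units per 50 µl, with 1 mM manganese, for 30 minutes at 30°C), alongside a control containing phosphatase plus inhibitors. Add vanadate and EDTA before binding to stop both dephosphorylation and rephosphorylation. If binding disappears, and mitotic extract restores it in a sample cleared of phosphatase, the lysate was supplying the mark. For that sample, use alkaline phosphatase on agarose beads (30 minutes at 37°C) and remove them on a desalting spin column, since soluble enzyme would carry over and disturb the extract.

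Also compare interphase and mitotic preincubations across threefold bait dilutions. This is the comparison your model actually predicts, and interphase phosphatases may remove the basal binding. Include a degron mutant if you have one, and Skp1 with an unrelated F-box protein, which tests stickiness better than GST does.

If specific binding survives phosphatase and is similar in both extracts at low bait, check by co-immunoprecipitation from extract. Agreement there would favour constitutive binding, with mitosis controlling a later step such as ubiquitination. For now, label the figure "mitotic degradation" and put a question mark on recognition, since interphase stability doesn't establish which step is regulated.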